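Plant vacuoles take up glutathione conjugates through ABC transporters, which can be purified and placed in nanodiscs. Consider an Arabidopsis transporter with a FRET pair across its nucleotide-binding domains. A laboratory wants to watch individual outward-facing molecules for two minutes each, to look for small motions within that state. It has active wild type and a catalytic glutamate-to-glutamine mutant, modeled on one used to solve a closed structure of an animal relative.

The experiment requires uninterrupted closure, which a relative's structure cannot promise. Structures reveal well-populated states, including those that molecules continually leave and reenter. The same substitution can hold one transporter shut for tens of minutes and add nothing to another's closed lifetime. Vanadate, the usual alternative, may close only a minority.

Screen both in the nanodiscs intended for the experiment. Supply 5 mM Mg-ATP and saturating conjugate throughout to the mutant, to wild type with 1 mM orthovanadate, and to wild type alone. These amounts are borrowed from mammalian MRP1, so treat them as starting values and follow fresh fields until closure plateaus.

Using illumination weak enough for traces to exceed two minutes, measure the closed fraction and mean closed dwell. List molecules that never close separately. Estimate k_bleach from permanent signal losses alone, then calculate 1/τ_closed = 1/τ_observed − k_bleach.

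Keeping half the molecules closed for 120 seconds takes a lifetime of 120/ln 2, or about 170 seconds. Adopt a trap that reaches this and clearly exceeds untreated wild type. Failing that, analyze motions only within closed segments.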